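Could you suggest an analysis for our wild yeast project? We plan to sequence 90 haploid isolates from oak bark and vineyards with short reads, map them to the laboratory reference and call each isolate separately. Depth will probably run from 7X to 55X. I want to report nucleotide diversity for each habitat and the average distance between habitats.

Quality-mask each isolate, then divide each pair's differences by all sites called in both, invariant ones included. Test before requiring calls in every isolate. In individually called haploid flies, that rule preferentially removes variable sites, flattening depth trends while worsening bias. For your yeast, plot within-habitat distance and distance to the reference against depth, with and without the rule. Drop it if per-site diversity falls or isolates shift toward the reference. If unfiltered distance climbs with depth, use isolates above where it levels off, and replot. If neither happens, keep the rule.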